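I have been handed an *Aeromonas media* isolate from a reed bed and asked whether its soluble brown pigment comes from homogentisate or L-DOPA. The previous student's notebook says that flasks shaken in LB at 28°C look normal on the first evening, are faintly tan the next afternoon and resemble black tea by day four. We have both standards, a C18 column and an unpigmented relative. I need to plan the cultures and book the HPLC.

The natural plan is to harvest on day four, assuming that the most pigment means the most precursor. But colour lags behind homogentisate (HGA), which probably oxidizes quickly into products that go on polymerizing. Even a flask that is visibly getting darker may have almost none left. I could find only L-DOPA, which unpigmented *Aeromonas* also contains, and name the wrong pathway.

The sample I really need is that first faint tan, so my plan is as follows.

1. I will find the onset in a pilot flask, following filtered supernatant at 400 nm.
2. In the main run, I will sample the moment colour appears, without waiting for it to deepen. I will also sample 6 and 12 h either side of the expected onset, since going too early can miss HGA as well. The relative gets the same schedule.
3. I will spin each sample straight away at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again and freeze it at −20°C.
4. On the HPLC day, I will dilute threefold in 10 mM acetic acid and filter at 0.45 µm.
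5. I will inject 20 µL onto the C18 column (4.6 × 250 mm, 5 µm), eluting with 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
6. I will monitor HGA at 290 nm and L-DOPA at 260–280 nm, and confirm peaks by spiking with our standards.

The evidence for such a narrow window comes mostly from one high-yielding strain, so my series will also show whether it holds here. HGA in the brown isolate alone would point to pyomelanin. To establish that, I would delete *hppD* and check that HGA and colour both disappear and both return on complementation.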